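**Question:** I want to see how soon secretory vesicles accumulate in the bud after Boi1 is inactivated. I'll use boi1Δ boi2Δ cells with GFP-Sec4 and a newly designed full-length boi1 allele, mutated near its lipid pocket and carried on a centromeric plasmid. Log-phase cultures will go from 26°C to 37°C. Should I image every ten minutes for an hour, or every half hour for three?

**Best answer:** Both schedules rely on the strongest treatment being the most complete off switch. Yet a treatment applied to a whole cell alters much more than its target, and at high intensity those other effects can offset the damage.

Your shift is meant to disable a lipid-binding protein, but warming also increases its ligand, PI(4,5)P2, which may help it keep working. If so, vesicles would accumulate late or never, and you could mistake continuing Boi1 activity for evidence that secretion hardly needs it. No sampling interval would fix that.

Hotter isn't always more restrictive for Boi1: some pocket-region mutants stop growing at 35°C and manage quite well at 37°C. Your new allele may or may not do this, and some conditional boi1 mutants don't tolerate tagged Sec4 at all, so confirm that the strain is viable and profile it before booking the microscope. Spot the exact imaging strain and its wild-type control at 26, 30, 35 and 37°C, allow two days, and confirm any rebound with fresh plates. Shift to whichever temperature gives the worst growth, and measure it at the sample, because two degrees can change the outcome. Then run a pilot at that temperature to set your intervals.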